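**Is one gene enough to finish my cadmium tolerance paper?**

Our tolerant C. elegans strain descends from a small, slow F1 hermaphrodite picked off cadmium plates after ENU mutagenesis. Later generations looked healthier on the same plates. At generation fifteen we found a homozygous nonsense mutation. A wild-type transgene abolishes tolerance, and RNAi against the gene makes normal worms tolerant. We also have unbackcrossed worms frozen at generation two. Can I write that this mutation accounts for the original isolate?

**Best answer:** What stands out is that you selected an F1, yet your rescue and RNAi point to a recessive loss of function. The founder was presumably heterozygous, so why did it live?

It may have carried a second recessive hit in the same complex, an interaction called nonallelic noncomplementation. Once your nonsense allele became homozygous, that helper would be unnecessary, and selfing would tend to remove it if its homozygotes left no offspring. Little direct evidence shows how often this occurs.

Rebuild the nonsense allele in a clean background and test both zygosities on the original cadmium dose. If one copy reproduces the founder, write your claim. Meanwhile, sequence generation two against the parent. Keep protein-altering and splice variants of either zygosity, including those at low fractions, in essential genes or gone by generation fifteen. Narrow them by mapping and knock each down on cadmium, treating negatives as inconclusive. Then score plenty of double heterozygotes beside each single heterozygote. Survival of only the doubles, however scrawny, supports a two-gene founder.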